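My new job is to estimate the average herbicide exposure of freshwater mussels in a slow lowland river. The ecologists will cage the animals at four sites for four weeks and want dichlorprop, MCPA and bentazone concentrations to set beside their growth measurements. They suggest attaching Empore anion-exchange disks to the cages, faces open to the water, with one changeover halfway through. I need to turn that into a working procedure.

I should put a 0.2 µm polyethersulphone membrane across every disk. With one changeover, each would spend two weeks submerged, and unprotected disks can start losing their structure in about half that time. I might still get good measurements from the extracts, but handling would be difficult. The evidence amounts to anecdotes from tank exposure, with no known cause, so I can't say it will happen at the cages. Nor can I count on the sluggish current to prevent it.

Covering costs little. The membrane keeps hardly any of these herbicides and doesn't create a noticeable delay. Besides, bare disks can be more erratic and head towards equilibrium earlier, which is bad for estimating average exposure.

For the main job, I'll condition the disks, assemble them with membranes and attach replicates to each cage. Dichlorprop will govern the timing. In a fast-flowing tank it can be halfway to equilibrium by about day six, though uptake remains roughly linear to about day ten, so weekly changes make sense. After each retrieval I'll inspect, dry and elute the disks. Dividing the mass by the product of days exposed and a suitable covered-disk sampling rate gives the average concentration.

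If the ecologists need faster uptake, I'll first condition eighteen disks from a single lot and cover nine. They'll go side by side in this river, and I'll lift three of each kind on days 4, 7 and 14, noting any weakness as I inspect, dry and elute them.

If just the bare ones suffer, I'll cover them or lift them sooner, beginning with detection-only exposures of one to four days, which is a tentative window for real rivers. If both suffer, I'll cut the exposure and look into my conditioning and the lot. If all hold up, bare disks are reasonable for as long as uptake is linear.

For the mussel work, I'm booking four consecutive weekly sets of covered disks.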